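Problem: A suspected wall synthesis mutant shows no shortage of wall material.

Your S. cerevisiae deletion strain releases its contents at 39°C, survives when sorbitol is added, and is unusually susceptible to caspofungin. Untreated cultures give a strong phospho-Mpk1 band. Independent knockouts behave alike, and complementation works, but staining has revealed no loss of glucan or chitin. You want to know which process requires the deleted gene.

Possible cause: Accumulated glycerol may be raising turgor against a fortified wall. Sorbitol offsets that pressure, heat adds stress, and caspofungin prevents reinforcement, so your existing assays cannot separate this from weak construction.

Action: Run three checks before assigning a function.

1. Suspend washed log-phase cells in water at an A600 near 0.7. Add Zymolyase 20T to 150 µg/ml and plot A600(t)/A600(0) beside wild type. Use enzyme-free samples to reveal lysis from water alone.

2. Assay intracellular glycerol in unstressed cultures and divide by culture density. Look for a severalfold rise, with fps1Δ as the positive control.

3. Remove both GPD1 and GPD2 from the mutant, then retest lysis, drug sensitivity and Mpk1. This is the test of causation, and a single deletion can miss the effect.

Interpretation: Slow digestion, elevated glycerol and rescue favor a glycerol homeostasis gene. Fast digestion, ordinary glycerol and no rescue favor a wall gene. Require agreement, because remodeled defective walls can also resist Zymolyase. With mixed results, report constitutive cell wall stress of unresolved cause.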